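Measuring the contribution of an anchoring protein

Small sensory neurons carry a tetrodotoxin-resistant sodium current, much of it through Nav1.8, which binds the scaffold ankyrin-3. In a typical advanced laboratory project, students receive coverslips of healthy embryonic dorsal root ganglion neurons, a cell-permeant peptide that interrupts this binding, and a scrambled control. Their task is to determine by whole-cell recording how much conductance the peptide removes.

The answer depends chiefly on the condition of the neuron. An effective peptide removes a sizable minority of the conductance after sensitization, but nothing readily measurable at rest. Ankyrin is thought to retain the extra channels that protein kinase A moves into the membrane. Simply treating and recording healthy cultures therefore misses the effect.

Apply the peptides a day in advance at a nontoxic dose. As the final step before recording, expose each coverslip to 250 µM 8-Br-cAMP for 30 minutes at 37°C, leaving a minority unstimulated. Work quickly and for equal times, since the response may be transient. Record small cells in 500 nM tetrodotoxin and obtain conductance as Gmax = Imax/(Vtest − Vrev), the peak current density over its driving force.

Make two comparisons in order. First, stimulated scramble must exceed resting scramble, or a negative peptide result is uninterpretable. Second, compare stimulated peptide with stimulated scramble, allowing for differences between cultures. Because the evidence for this behavior is limited, students should use their resting groups to verify it.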